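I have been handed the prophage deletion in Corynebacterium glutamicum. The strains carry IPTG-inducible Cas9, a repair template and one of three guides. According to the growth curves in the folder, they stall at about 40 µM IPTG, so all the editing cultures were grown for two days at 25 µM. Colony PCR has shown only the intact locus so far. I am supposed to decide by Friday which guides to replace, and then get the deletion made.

Before ordering anything, I should ask why we use 25 µM. It came from growth curves, which tell me what cells tolerate continuously. I only need them to survive about one generation of induction, and they may manage that at several times the stalling dose. These guides could simply be short of Cas9.

Five times 40 µM is 200 µM, so I will first check that the Cas9-free parent tolerates more than that. Then I will grow each strain with selection and no IPTG, wash it, and give it 200 µM in fresh medium for one doubling, omitting selection for any marker that repair removes. Recovery will be on IPTG-free plates.

The support for this is thin, so I will include neighboring doses, an uninduced culture and the old condition. For each I want survival and deletion frequency, confirmed by PCR from outside the homology arms and sequencing. Catching a 1% event with 95% probability takes about 300 colonies.

My answer on Friday will be that no guide gets replaced until it has had this retest.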